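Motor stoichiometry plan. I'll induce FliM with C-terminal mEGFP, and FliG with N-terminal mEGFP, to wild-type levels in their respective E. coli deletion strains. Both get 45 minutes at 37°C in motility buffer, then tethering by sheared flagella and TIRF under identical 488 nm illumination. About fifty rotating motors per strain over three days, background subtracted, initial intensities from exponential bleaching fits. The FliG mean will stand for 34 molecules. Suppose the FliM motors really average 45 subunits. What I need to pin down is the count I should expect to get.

Your count is 34 times the FliM-to-FliG intensity ratio, so a wrong answer with healthy, rotating motors would most likely mean that the average subunit gives different amounts of light in the two strains.

One route is unequal dark fractions. Immature mEGFP is invisible, and neither rotation nor expression level would reveal it. But you use the same fluorophore in both strains, and 45 minutes at 37°C with little new synthesis allows most of it to mature. FliM exchanges with a cytoplasmic pool while FliG is more stable, yet that pool matures during the incubation too. A shared dark fraction cancels, and getting 34 instead of 45 would need the FliM tags to be a quarter less often fluorescent, which is unlikely.

Another is height in the evanescent field. The FliG amino terminus lies near the membrane, whereas the FliM carboxyl terminus sits further into the cytoplasm, and so further from the coverslip in a tethered motor. For a rough separation of 5 to 10 nm and a decay depth of 100 to 200 nm, FliM would be about 3 to 10% dimmer. That could cost one to four subunits, but erasing the difference would take roughly 30 nm or more, which exceeds the height of the C ring.

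The last is untagged FliG, from cleavage or internal translation initiation, which would dim your standard and inflate the count. The deletion removes the main source of untagged protein, nothing here suggests appreciable cleavage, and a blot used to match expression would show a substantial native-sized band.

You should expect a ratio near 1.3 and a count of about 45, perhaps reading a few subunits low because of tag height. That is clearly distinguishable from 34, and the calibration is sound as planned.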